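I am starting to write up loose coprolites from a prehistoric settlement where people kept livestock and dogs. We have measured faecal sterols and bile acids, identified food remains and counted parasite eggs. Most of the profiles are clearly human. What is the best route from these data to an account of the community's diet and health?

Confirm the producers first. Human-looking lipids do not rule out a dog, whose scavenging could inflate your estimates of offal eating and infection.

Shotgun sequence the inside of every specimen you will interpret, including the clearest ones. Verify ancient damage, then divide dog reads by dog plus human reads. No threshold has been validated, so use blanks, sediment and known coprolites as benchmarks.

Base your account on specimens that are human by both lipids and DNA. Set aside dog-dominated ones as possibly canine, and leave those lacking usable DNA unconfirmed.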